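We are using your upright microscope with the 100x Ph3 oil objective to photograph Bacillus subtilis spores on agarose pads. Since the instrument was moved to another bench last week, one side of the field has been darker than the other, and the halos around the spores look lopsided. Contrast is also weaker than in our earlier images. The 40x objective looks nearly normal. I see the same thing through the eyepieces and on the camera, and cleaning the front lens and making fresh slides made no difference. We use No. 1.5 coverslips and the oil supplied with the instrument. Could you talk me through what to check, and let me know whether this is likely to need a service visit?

This is most likely a condenser annulus knocked out of alignment during the move, which you can usually correct without a service visit. The 40x normally uses a different annulus, so it can still look fine.

Please check these in order:

- Confirm that the condenser is fully seated, its turret is clicked into Ph3, and no filter or slider is partly inserted.
- Focus on a slide at 10x in brightfield. Close the field diaphragm, sharpen its edge with the condenser height control, centre it, and reopen it just beyond the view. Refine this at 100x.
- Select Ph3, open the aperture diaphragm fully, and replace an eyepiece with a centring telescope, or look down the empty tube.
- Move the bright ring onto the dark phase ring using the annulus adjusters, which are usually separate from the condenser centring screws.

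While viewing the rings, look for a bubble in the oil, and wipe and reapply if you see one. Use a thin, level pad, since sloping agarose can displace the ring. You should then see bright spores with even halos.

Arrange a visit if the rings will not overlap, the alignment drifts, or the image stays uneven despite centring. A phone photograph of the rings will help us identify the fault.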